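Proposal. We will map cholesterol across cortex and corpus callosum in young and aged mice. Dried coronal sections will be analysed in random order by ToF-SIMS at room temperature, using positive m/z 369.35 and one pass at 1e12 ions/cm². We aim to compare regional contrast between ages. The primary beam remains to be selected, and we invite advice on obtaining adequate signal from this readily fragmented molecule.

Review. The last sentence treats getting enough signal as a matter of protecting something fragile. Protection is only one stage of detection, however. Conditions that minimise destruction may also mobilise or ionise less, leaving a cleaner measurement with fewer events in it.

That framing could lead you to 70 keV Ar/CO2, which gives less m/z 369 in both your regions than the more fragmenting 40 keV C60. The reason is probably lower sputtering, though this has not been shown. With grey matter near background, a real effect of age could go unseen. C60 is an uncertain cure, since some laboratories also get almost no grey-matter cholesterol with it.

Please name water clusters as the starting beam, at about 0.20 eV/u. They show both regions and appear less affected by the surrounding matrix. Add a dose-matched pilot against C60 on spare brain, averaging roughly five areas per region, because water's superiority on films and for negative ions does not establish the ranking here. Before interpreting contrast, check the corpus callosum-to-cortex ratio against independently measured concentrations.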